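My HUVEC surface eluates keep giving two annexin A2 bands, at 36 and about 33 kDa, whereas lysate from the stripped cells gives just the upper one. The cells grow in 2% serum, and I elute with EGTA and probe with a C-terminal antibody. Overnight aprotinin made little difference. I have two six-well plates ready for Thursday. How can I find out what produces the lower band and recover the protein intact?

Your aprotinin result does not exclude plasmin. A chymotrypsin-like activity, probably in the serum, may make most of that band and conceal a plasmin product only about five residues different in length. You will probably need to block both.

Leave one plate unstripped. Strip the other with 10 mM EGTA in Hank's solution without calcium or magnesium (20 minutes, 4°C), since plasmin's share shows more clearly during recovery. On each plate, set up four conditions in normal medium: no inhibitor, 30 µM chymostatin, 0.66 µM α2-antiplasmin, and the two together. Add the chymostatin fresh.

After 24 hours, elute and separate the 30–36 kDa region thoroughly beside your lysate. With chymostatin alone, look for a slightly larger fragment or one near 31 kDa. With antiplasmin alone, look for sharpening. Such changes point to a second enzyme, and the combination should leave nearly everything at 36 kDa.

These expectations come from one endothelial line, and the serum origin is unproven, so also assay your serum and supplement with a chromogenic chymotrypsin substrate.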